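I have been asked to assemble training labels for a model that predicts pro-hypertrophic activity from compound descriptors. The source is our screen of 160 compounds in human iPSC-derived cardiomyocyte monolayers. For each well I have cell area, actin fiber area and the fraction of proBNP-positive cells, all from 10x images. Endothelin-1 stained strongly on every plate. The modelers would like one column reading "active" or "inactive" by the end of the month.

In these cells, a compound can raise NPPA or NPPB mRNA two- to fivefold without visibly changing proBNP staining or morphology. Even endothelin-1 may leave area unchanged, and its strong staining says little about weaker agonists. Image-based labels could therefore teach the model that moderate actives are inactive.

I'll request 24-hour qPCR of both genes for every compound, across independent differentiations. I'll write "inactive" only when endothelin-1 and a moderate control (10 nM bryostatin-1) respond and both genes' upper confidence limits fall below a threshold set from vehicle variability. Unresolved compounds stay unlabeled until retested.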